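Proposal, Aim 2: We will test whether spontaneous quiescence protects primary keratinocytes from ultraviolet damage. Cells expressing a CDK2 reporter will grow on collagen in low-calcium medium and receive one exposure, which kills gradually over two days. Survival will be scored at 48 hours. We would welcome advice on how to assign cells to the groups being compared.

Review: The treatment could change the very property used for grouping, leaving unlike members under one label. A summary figure then mostly describes whichever kind prevails. Average particle size can similarly look steady in a drug suspension while a few crystals grow into large needles.

In cultured epithelium, stress sends many cycling cells into quiescence, where they survive better. I suspect keratinocytes do likewise. If so, these converts would mask the deaths of cells that keep cycling, and you could wrongly dismiss protection.

Labels fixed before exposure are therefore insufficient. Record CDK2 activity about every 12 minutes, from a day before exposure until the end, including in daughters. This will show whether conversion is common. Plot survival separately for already quiescent, converting and persistently cycling lineages, and give each class's share. Since converts must live long enough to convert, also classify living cells after most conversions and compare only subsequent survival. Finally, test p21-deficient cells, exposed and unexposed, after confirming that they lack spontaneous quiescence. Protection predicts an extra survival deficit after exposure.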